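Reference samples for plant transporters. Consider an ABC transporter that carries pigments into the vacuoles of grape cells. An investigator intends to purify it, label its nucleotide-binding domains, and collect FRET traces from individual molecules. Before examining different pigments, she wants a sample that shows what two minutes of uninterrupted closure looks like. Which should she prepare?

She should prepare three: the catalytic glutamate-to-glutamine mutant, wild type with vanadate, and wild type cycling freely. For each, she measures closed occupancy and closed dwell time, using long recordings corrected for bleaching.

No treatment works universally, so the grape protein needs its own test. The mutation stalls TmrAB, whereas immobilized bovine MRP1 in detergent at room temperature keeps its roughly 30-second closures. Vanadate leaves certain transporters mainly open, and a closed structure says nothing about duration. She should select a predominantly closed sample only if it clearly outlasts the cycling protein and covers two minutes.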